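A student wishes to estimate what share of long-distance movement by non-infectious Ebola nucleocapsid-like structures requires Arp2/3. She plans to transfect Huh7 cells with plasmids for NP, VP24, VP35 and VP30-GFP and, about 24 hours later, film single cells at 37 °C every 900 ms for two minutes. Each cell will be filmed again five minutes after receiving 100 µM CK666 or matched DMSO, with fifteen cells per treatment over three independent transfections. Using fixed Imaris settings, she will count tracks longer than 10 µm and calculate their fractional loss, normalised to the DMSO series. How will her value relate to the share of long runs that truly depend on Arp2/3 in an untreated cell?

The important detail is the five-minute exposure to 100 µM CK666. Arp2/3 also builds cortical and lamellipodial networks, so inhibiting it could in principle stop particles indirectly by disorganising the cell's actin. For that to inflate her estimate much, the wider cytoskeleton would have to fail within about seven minutes, including filming.

That is unlikely. CK666 holds Arp2/3 in its inactive conformation and prevents new branches from forming. It does not sever filaments, sequester monomers or block formins, so stress fibres and other unbranched structures largely persist over this interval. A propulsive actin tail, by contrast, needs continuous branching and turns over in seconds to tens of seconds. The drug enters cells quickly, and 100 µM is a standard dose several times above its half-inhibitory concentration, so Arp2/3-driven runs should stop well before broad remodelling matters.

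Filming each cell twice controls for differences in expression and particle number, while the DMSO series accounts for solvent, bleaching and elapsed time. She should calculate one minus the ratio of the fraction of long tracks remaining after CK666 to the fraction remaining after DMSO. For example, if 27% and 90% remain, respectively, the dependent share is 70%.

Her value should therefore be a reasonable estimate of the true share of runs over 10 µm that require Arp2/3, with any residual activity making it slightly low. She should report it with the variation across her three transfections.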